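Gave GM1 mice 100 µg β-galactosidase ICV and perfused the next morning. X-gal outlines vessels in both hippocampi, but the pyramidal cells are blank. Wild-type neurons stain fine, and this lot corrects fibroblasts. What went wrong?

Most likely you perfused too early. ICV enzyme travels along perivascular spaces first, and hippocampal neurons can take about two days to accumulate enough to stain, even though fibroblasts bathed in it stain within hours. Bilateral vessel staining shows that the injection worked.

1. Repeat the same dose and perfuse two or three mice each at 48 hours, 72 hours and one week, with a vehicle control. The enzyme lasts for days in lysosomes, so waiting probably costs little signal. Neurons turning blue later would confirm timing.
2. Uptake may be below X-gal's threshold. Check now by immunostaining spare sections for human β-galactosidase, NeuN and LAMP1, and limit future post-fixation to two hours.
3. Vascular cells may be capturing the dose. If neurons stay blank throughout, try weekly dosing for a month, with an intrahippocampal injection as your positive control.

Stain all time points together, including spare sections from this run, so that intensities are comparable.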